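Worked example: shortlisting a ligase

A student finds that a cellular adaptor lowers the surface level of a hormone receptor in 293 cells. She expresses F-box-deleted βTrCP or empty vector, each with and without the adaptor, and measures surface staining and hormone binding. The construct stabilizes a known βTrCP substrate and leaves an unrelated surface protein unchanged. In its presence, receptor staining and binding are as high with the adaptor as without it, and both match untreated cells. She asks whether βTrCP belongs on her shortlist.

It does, and the ordinary reading of the experiment applies. For each treatment, divide the signal without adaptor by the signal with adaptor. Her ratio exceeds one with empty vector and is about one with the construct. The adaptor-free baseline is steady, and hormone binding recovers along with staining, so functional receptor has returned.

This reagent causes trouble when it fails to rescue the protein of interest. It can miss a dependent target at every dose even while protecting a control substrate. Such a result calls for knocking out both βTrCP paralogs, restoring each separately, and comparing the adaptor with its ligase-binding mutant, allowing for other interactions that the mutation may disturb.

Here the receptor itself was rescued, so there is no negative result to explain, and she needs no knockout lines to make her shortlist. She should repeat the transfection independently, report the ratios with their variability, and carry βTrCP forward. Her conclusion should be that the result supports βTrCP involvement. Which paralog acts, and whether it ubiquitinates the receptor directly, remain separate questions.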